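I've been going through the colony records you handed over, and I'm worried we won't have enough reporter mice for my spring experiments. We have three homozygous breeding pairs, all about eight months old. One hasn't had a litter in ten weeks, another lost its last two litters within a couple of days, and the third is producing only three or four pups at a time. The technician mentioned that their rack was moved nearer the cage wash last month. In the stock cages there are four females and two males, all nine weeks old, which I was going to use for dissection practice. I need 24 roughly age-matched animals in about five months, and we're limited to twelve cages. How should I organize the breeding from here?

Keep those six young mice and set them up now as two trios, after confirming their genotype. Your old pairs are probably declining with age, and cage wash noise and vibration may be adding to it, so ask for a quiet rack position.

Assuming you need mice of either sex, aged 8 to 10 weeks at week 22, I would work to this schedule:

- This week, retire the two failing pairs and keep the third as backup.
- Around weeks 3 to 5, expect first litters. Swap males if a trio shows no pregnancy by week 4.
- At weeks 6 to 8, wean and keep the daughters as extra breeders.
- At weeks 10 to 11, mate eight females together, using the original four plus four daughters at least seven weeks old. Remove the males before the preceding births so the mothers are free to synchronize.
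- At weeks 13 to 14, six litters of five or six should give you 30 to 36 pups.

Four breeding cages and seven or eight weaning cages fit your limit once the last old pair goes. Check whether your facility allows two litters per cage. Provide nesting material and avoid cage changes just after birth.

If you need one sex, you'll need over 50 pups, so request extra females now and keep only that sex at weaning.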